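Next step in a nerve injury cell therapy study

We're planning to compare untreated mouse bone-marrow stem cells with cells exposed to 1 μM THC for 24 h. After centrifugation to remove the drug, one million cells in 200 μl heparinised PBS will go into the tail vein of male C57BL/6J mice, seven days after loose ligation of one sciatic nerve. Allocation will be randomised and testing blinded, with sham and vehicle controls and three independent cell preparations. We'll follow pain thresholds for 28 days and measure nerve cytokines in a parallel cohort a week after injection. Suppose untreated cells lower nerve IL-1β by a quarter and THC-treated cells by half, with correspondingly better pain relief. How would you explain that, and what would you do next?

Most marrow stromal cells given by tail vein lodge in the lungs and are cleared within days, acting largely through secreted factors and the host's macrophages. That matters when considering whether THC simply gets more cells to the nerve. For homing to explain a doubled effect, the few arriving cells would have to supply much of the benefit, and THC would have to raise their number substantially. That is possible but less likely than altered immune signalling, and with equal viable doses injected, better homing would still be a real benefit of pretreatment.

I also considered THC carried over in cell membranes. Ten millilitres of 1 μM medium contains about 3 μg, so even complete transfer would give only roughly 0.1 mg/kg, once. The real amount will be lower, and is very unlikely to explain cytokine changes a week later or sustained pain relief.

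I would read your result as THC priming the cells to be more anti-inflammatory, plausibly through CB2 receptors and increased release of mediators such as IL-10 or prostaglandin E2. These would dampen macrophage IL-1β production and reduce nociceptor sensitisation, although the parallel changes alone don't prove that link. Next, add a CB2 antagonist such as AM630 during priming, with CB1 blockade and antagonist-only comparisons, and test washed cells or their conditioned medium on activated macrophages. Then knock down the leading mediator in the donor cells and see whether their extra benefit on nerve IL-1β and pain thresholds disappears. Cell tracking can follow if that leaves the advantage unexplained.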